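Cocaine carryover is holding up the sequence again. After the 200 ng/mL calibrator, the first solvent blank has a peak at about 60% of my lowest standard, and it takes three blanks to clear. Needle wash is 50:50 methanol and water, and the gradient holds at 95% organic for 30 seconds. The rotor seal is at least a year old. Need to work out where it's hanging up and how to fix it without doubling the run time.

My best bet is the rotor seal, helped by a wash that is too weak. Cocaine is basic and clears poorly in unacidified 50:50 methanol and water.

To locate it, inject the top calibrator with the gradient programmed twice in one run, without moving the injection valve, then inject a fresh blank. A peak in the second gradient points to the column or guard. A clean second gradient followed by a dirty blank points to the autosampler.

- Replace the rotor seal anyway, and inspect the stator for scratches. If Vespel is fitted, try a compatible PEEK seal.
- Change the wash to equal parts acetonitrile, methanol, isopropanol and water with 0.5% formic acid. Wash for 10 seconds, inside and out if possible, finishing with a weak rinse.
- If autosampler carryover persists, replace the needle seat and switch the valve a couple of times during the organic hold.
- If it is the column, replace the guard and extend the hold to about five column volumes, roughly a minute for 50 × 2.1 mm at 0.5 mL/min. Two quick high and low organic cycles often work even better.

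Aim for a first blank below 20% of your lowest standard, which needs only a threefold improvement. Meanwhile, put blanks only after high samples and reinject any low positive that follows one.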